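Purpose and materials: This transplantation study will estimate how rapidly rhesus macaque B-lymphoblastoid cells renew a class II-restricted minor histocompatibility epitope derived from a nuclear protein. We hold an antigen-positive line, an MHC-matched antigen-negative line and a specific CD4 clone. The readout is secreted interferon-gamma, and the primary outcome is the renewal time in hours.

Analysis: Renewal will be timed from acid stripping, because timing from induced expression would include protein buildup, potentially lasting days. Brief washes may spare class II, so cells will spend 20 minutes on ice in citrate/phosphate (0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1) before neutralisation, washing and reculture. Using serially fixed samples, we will report when the background-corrected ratio of stripped to unstripped responses reaches one half. Support comes from human lines only, so a pilot must first show near-zero initial recognition, survival and intact presentation of added peptide.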